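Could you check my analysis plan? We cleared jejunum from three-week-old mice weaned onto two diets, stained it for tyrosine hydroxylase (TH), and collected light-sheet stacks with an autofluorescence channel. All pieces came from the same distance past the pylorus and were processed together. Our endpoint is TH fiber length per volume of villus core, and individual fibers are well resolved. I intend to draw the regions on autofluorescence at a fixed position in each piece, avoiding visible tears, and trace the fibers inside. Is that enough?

Yes, that plan suits your question. Outlining at a fixed position causes trouble when the measurement covers the outer wall. There, muscle can peel off unnoticed and carry away the myenteric plexus, while bright bundles from the mesentery can end up inside the outline. Such measurements need a 3D surface inspection and trimming first.

Your regions are villus cores. They contain neither the myenteric plexus nor the incoming bundles, and losing some outer muscle during preparation does not remove the fibers fixed inside a villus. You can go ahead as you proposed.

1. Have a colleague code the files so that you do not know the diets.
2. Take a stretch of the same length at your chosen position in every piece. Decide beforehand how you will move it if it lands on a tear.
3. Select whole villi by a fixed rule, such as every third one, using autofluorescence so that rich staining cannot attract your attention.
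4. Outline each core from base to tip, leaving out the epithelium and lumen. Define the base the same way throughout.
5. Apply the outlines to the original TH channel and trace fibers with the same settings in both groups. Look over the traces to make sure that they follow fibers, since the mucosa can also contain TH-positive cells.
6. For each mouse, divide total traced length by total core volume.
7. Compare the diets using one value per mouse, accounting for shared cages or litters where relevant.

Report core volume and fiber length alongside their ratio, because a diet that enlarges the villi could lower density without any loss of fibers. Describe the result as the density of TH-positive fibers in jejunal villi.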